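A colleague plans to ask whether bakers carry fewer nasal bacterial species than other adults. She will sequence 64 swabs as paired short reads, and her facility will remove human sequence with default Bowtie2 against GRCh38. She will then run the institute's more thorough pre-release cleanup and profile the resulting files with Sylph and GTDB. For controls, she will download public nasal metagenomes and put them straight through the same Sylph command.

The comparison needs one major change: bakers and controls must go through identical host filtering. In nasal reads cleaned as her facility cleans them, a second Bowtie2 pass with `--very-sensitive-local` and unpaired mates lowers Sylph's species count per sample by roughly two-thirds. If her cleanup works this way and the controls had only default filtering, the bakers could look impoverished through processing alone.

The usual reassurances would miss this. Overall composition barely moves, so Bray-Curtis dissimilarity between the versions stays small, and the filter loses almost no viral reads in simulations. Neither shows that richness survives.

I would revise the plan as follows.

1. Retain the facility's files, and find out which host filter, settings and reference were applied to the controls.
2. Make the release copies with Bowtie2 `--very-sensitive-local` against T2T-CHM13, aligning mates separately and removing the pair if either aligns. Allow more than twice the default running time.
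3. Take 5 to 10 bakers' samples and profile the facility and release versions identically. Compare the species counts within each sample.
4. If richness declines, begin by mapping the discarded reads to T2T-CHM13 and to the genomes of a few missing species. The pass may be pushing scarce bacteria below detection, or it may be clearing false calls caused by human reads, so neither count can be presumed correct.
5. Choose the facility version for diversity only if those reads match the bacteria better than human and are distributed across their genomes.
6. Bring both groups to the same filtering history. Reads removed before the controls were deposited cannot be restored, so she may need earlier files or another control set.
7. Give the filter settings and reference with every count.

She should test for a difference between bakers and controls once their filtering matches, and exclude from that test any controls that cannot be matched.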